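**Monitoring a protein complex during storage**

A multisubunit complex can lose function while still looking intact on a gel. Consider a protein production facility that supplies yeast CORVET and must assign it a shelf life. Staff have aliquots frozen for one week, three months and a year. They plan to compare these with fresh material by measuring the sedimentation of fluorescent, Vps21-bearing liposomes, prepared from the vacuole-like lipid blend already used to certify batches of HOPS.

A stability test requires membranes on which fresh protein performs well. Blends designed for HOPS typically contain 1–2 mol% PI3P, whereas efficient CORVET tethering calls for about 10, so fresh and spoiled aliquots could look equally inactive. The facility should raise PI3P to 10 mol%, reduce PC correspondingly and retain the entire dilinoleoyl vacuole-mimic formulation. A minimal PC/PE standard, though easier to manufacture, fails despite the added PI3P. Because this level is supported by sparse data, staff should confirm that fresh complex clearly outperforms buffer-only and Rab-free controls before judging stored samples.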